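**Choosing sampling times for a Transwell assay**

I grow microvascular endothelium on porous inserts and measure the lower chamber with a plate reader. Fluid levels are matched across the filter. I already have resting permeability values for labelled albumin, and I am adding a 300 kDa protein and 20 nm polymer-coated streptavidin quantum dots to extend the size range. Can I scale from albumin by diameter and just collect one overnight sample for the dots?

**Best answer:** Sample the dots at least as early and often as albumin. Scaling by diameter assumes a common pathway, but these particles appear to go through endothelial cell bodies, avoiding the junctions that sieve proteins. Their resting apparent permeability can reach about four times that of an albumin-sized protein, so an overnight endpoint could miss the linear phase.

For each tracer, fit the early rise in lower-chamber concentration C, correcting for withdrawn samples. Calculate P = (dC/dt)V/(AC₀), where V is the lower volume, A is the filter area and C₀ is the upper concentration. Run blank inserts, check recovery for sticking, and correct for the filter using 1/P(cells) = 1/P(total) − 1/P(blank).

Then image a parallel culture on a biotinylated surface, with borders and nuclei marked. Diffuse dots beneath cell bodies, persisting after cell removal, support a transcellular path. This check matters because the fourfold figure has a narrow basis and may differ for your cells and coating.

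Build your junctional size curve from the proteins alone. Fast dots do not establish that an insert leaks.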